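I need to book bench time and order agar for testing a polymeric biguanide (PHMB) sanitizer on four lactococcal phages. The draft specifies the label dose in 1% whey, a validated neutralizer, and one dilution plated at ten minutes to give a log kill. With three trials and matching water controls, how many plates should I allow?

The usual objection is that clean suspensions make a test too easy, but the whey supplies realistic soil. What bothers me is inferring deaths from a fall in objects counted, because merging lowers that number too. Silica nanoparticles on cells can pile into blobs that even super-resolution microscopy cannot separate, defeating the count.

My blob would be a bundle of infectious phages making one plaque. PHMB can produce such bundles, so the draft's 24 plates could overstate kill despite proper neutralization, with nothing to warn me.

I need to see whether titers jump around across times and dilutions. Sampling at 0, 2, 10, 20 and 30 minutes makes 120 samples. Allowing seven consecutive tenfold dilutions each, I will budget 840 plates over several days. Any phage whose titers repeatedly rebound beyond control scatter, or disagree between dilutions, gets "not quantifiable, aggregation suspected". The others get a log reduction in plaque-forming units.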